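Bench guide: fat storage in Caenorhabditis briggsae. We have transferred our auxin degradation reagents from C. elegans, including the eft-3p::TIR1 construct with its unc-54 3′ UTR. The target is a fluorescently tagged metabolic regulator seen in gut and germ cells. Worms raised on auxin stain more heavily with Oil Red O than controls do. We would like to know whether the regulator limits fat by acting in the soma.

In C. elegans, this construct can strongly deplete germline targets despite being built for somatic use. Extra fat could therefore follow from germline loss. The evidence is narrow, labs report differing outcomes, and it may not carry over to C. briggsae, so check directly.

1. Image the regulator in germ cells at the dose, duration and age used for staining. This matters most, because staining cannot show where degradation occurred. Locate the gonad midplane with a separate marker and average about three distal regions.

2. Compute (test − background)/(reference − background) to obtain the surviving fraction. Background animals have driver and marker but no tag. Reference animals have the tag but no TIR1.

3. Include each driver without auxin, since TIR1 alone can lower target levels.

4. Compare germline-only and gut-only drivers, imaging both to confirm their specificity in this species. Fat gain after germline-only depletion indicates a germline role.

5. Report somatic action only if fat rises while germline protein is retained. Without that measurement, leave the site unresolved.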